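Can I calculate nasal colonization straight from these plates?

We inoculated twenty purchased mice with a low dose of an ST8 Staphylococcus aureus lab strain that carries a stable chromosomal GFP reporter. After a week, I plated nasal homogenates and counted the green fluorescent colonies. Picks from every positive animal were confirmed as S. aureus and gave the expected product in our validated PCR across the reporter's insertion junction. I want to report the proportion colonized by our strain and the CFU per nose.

Yes, those counts support both numbers.

The time to hesitate is when species and multilocus sequence type are the only links between the colonies and the inoculum. Purchased mice can have resident S. aureus of the same type, including ST8, and can give positive cultures even when inoculation fails. That situation calls for finer typing backed by screening of each shipment.

You, however, counted colonies bearing your strain's stable GFP reporter and verified its insertion junction. A natural resident would not carry that construct, so it would not enter your count. The marker already identifies the inoculum, and spa typing or genome sequencing would add little to this answer.

Divide the number of mice with confirmed fluorescent colonies by twenty to get the proportion colonized. For CFU per nose, multiply the fluorescent count by the dilution factor and by the ratio of total homogenate volume to plated volume. Show individual animals on a log scale, note their cages, and give the detection limit so readers know what a negative means.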